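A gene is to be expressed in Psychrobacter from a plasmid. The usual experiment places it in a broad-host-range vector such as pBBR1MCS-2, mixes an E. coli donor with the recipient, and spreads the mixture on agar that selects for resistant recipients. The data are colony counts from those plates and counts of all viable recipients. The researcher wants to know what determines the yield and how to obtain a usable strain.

A hasty reading blames empty plates on poor mating, but colonies require several successes in turn:

Transconjugants per recipient ≈ P(delivery) × P(escaping restriction) × P(replication) × P(surviving selection).

If pBBR1 cannot replicate, the product is zero however much delivery improves. Adding a native Psychrobacter plasmid's replication module can restore that factor. Unless your vector is already proven in the strain, start with such a shuttle.

Plain pBBR1 works in some laboratories, so mate both versions, empty, into your recipient. Colonies with only the shuttle implicate replication. Confirm intact plasmid and retention before cloning.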